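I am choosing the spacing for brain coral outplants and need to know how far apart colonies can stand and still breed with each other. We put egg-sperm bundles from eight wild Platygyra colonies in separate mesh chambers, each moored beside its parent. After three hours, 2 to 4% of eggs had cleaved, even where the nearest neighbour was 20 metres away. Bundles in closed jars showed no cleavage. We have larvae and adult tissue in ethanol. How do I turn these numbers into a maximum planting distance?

Genotype the larvae before calculating any distance. Platygyra can fertilise its own eggs, and the bundles carried parental sperm into every chamber, so your whole 2 to 4% could be selfing. Blank jars cannot exclude this. Colonies may differ in self-compatibility, and selfing can begin after a three-hour count. Evidence for that delay is thin, so check it next season by scoring again at six hours.

Type larvae, mothers and neighbours at several hundred filtered SNPs. Run CERVUS and COLONY with each mother included as a possible father, allowing for genotyping error and unsampled sires. Selfed larvae carry only maternal alleles and keep about half of the mother's heterozygous loci, whereas outcrossed larvae carry alleles she lacks.

For each chamber, multiply total fertilisation by the outcrossed fraction, and relate that to the distance from colonies that spawned at the same time. If none of n larvae is outcrossed, the fraction's 95% upper limit is roughly 3/n.

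Until then, your percentages are only upper bounds, and planting at 20 metres could leave every colony without a mate.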